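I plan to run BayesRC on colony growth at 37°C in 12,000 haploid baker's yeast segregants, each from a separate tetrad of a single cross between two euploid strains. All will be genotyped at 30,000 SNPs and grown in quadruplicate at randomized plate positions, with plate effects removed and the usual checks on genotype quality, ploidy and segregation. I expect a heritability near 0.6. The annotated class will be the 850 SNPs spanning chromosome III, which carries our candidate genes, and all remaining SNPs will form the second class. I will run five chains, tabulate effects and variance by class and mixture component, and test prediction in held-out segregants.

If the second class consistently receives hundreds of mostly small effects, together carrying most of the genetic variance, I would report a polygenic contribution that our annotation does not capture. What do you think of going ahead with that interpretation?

The main way an unannotated class gets undeserved credit is through linkage, when its markers pick up the effects of causal variants in the annotated class. That would worry me if you had annotated only the candidate genes, because linkage in a single cross extends well beyond a gene. But you have taken all of chromosome III, and the other chromosomes assort independently of it. With 12,000 segregants, chance correlations between them will be around 0.01, far too weak to transfer much variance.

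Could the panel contain hidden groups that connect those chromosomes anyway? Diploids or disomic strains might grow differently at 37°C, and if certain allele combinations killed spores, the ones you recovered could show associations between unlinked regions. Your ploidy and segregation checks address those possibilities. Taking one spore per tetrad from one cross also avoids family structure, while randomized positions and plate correction keep uneven heating from tracking genotype.

The other thing to consider is whether a few large loci could masquerade as hundreds of small ones. BayesRC can share an effect among neighboring SNPs, so the number of effects is not a count of causal genes. However, yeast recombines frequently, and a panel this large should contain a dozen or so crossovers even between typical adjacent markers. With four replicates and heritability near 0.6, I would expect a major locus to be sharply located and to appear in the largest mixture component, where your planned variance table would show it. Agreement among five chains will guard against an unstable allocation, and prediction in held-out segregants will show whether the fitted signal is real.

It is true that the second class holds about 97% of the markers, so its carrying most of the variance would be unsurprising, and chromosome III could still be enriched per marker. Your claim is compatible with both points, since it says only that many contributions lie outside the annotation.

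I am fairly confident that the result you describe would support that interpretation. Go ahead as planned.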